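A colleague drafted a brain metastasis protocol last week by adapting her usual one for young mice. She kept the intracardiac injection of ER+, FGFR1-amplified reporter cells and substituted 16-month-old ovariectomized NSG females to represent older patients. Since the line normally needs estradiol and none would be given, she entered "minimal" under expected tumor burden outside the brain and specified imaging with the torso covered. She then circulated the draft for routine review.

These mice are 16 months old, while "minimal" comes from experience with young ones. Estradiol dependence can shift with host age, and old animals can support metastases in the body as well as the brain despite ovariectomy. Covering the torso would hide that disease. She should list systemic tumors as expected in most or all mice, add an uncovered body image at every session, and define humane endpoints that may precede brain collection. Because the evidence spans few lines, a small aged pilot with organ examination should set the final schedule.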